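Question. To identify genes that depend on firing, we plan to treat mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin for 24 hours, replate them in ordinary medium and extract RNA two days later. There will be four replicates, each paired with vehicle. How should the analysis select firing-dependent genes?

Model answer. An unsampled gap separates treatment from measurement, allowing early changes to decay or reverse. Similarly, brain regions labelled with manganese can brighten on MRI within hours and fade overnight, probably through clearance.

Here, suppression may give way to overshoot. Washout raises the activity marker phospho-CREB in these cells, probably because they compensate for silence. How long this lasts is unknown, so selecting downregulated genes could discard the very ones sought.

Washout can act as stimulation, so the analysis needs samples taken under inhibition. Harvest with tetrodotoxin still present, and select candidates that fall relative to matched vehicle. Analyse washout samples separately, checking phospho-CREB before treatment, during block and at several times after release.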